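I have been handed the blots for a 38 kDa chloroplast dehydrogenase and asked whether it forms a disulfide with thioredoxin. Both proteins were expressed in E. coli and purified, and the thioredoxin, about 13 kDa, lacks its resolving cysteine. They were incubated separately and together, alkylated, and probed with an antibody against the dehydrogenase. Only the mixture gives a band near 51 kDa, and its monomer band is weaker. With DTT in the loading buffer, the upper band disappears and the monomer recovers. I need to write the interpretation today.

A hasty verdict could throw away a good result by calling this band Rubisco, just because it involves a chloroplast enzyme, an unreduced lane and a mass near 50 kDa.

I would have that worry with total leaf extract. There the Rubisco large subunit is so abundant that it can pick up nonspecific antibody signal, apparently more so without reductant, and imitate a complex. But these two proteins were purified from E. coli. No leaf material went into the tubes, and there is no Rubisco to detect. I can read the blot in the ordinary way.

First, I confirm from the sample sheet that the reduced and unreduced lanes came from the same reaction and received equal amounts. They need to match for me to compare them.

Second, I look at the proteins incubated separately. Neither gives the upper band, so it requires both components.

Third, I add the masses. A 38 kDa enzyme and a 13 kDa thioredoxin make 51 kDa, which fits one copy of each. An enzyme dimer would be expected near 76 kDa.

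Fourth, I follow the monomer. It weakens when the upper band forms and recovers with DTT, as it should if some enzyme is held in a disulfide-linked product. The chemistry also fits, because a thioredoxin without its resolving cysteine tends to stay attached to its substrate.

Fifth, I note that the reactions were alkylated before denaturation, which limits thiol exchange during sample preparation.

I have no reason to request Rubisco depletion or a knockout plant. My interpretation will read: "The purified dehydrogenase forms a DTT-sensitive adduct of about 51 kDa with the thioredoxin variant, consistent with a one-to-one mixed disulfide." I will describe it as an in vitro result, since these reactions do not tell me what happens in a chloroplast.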